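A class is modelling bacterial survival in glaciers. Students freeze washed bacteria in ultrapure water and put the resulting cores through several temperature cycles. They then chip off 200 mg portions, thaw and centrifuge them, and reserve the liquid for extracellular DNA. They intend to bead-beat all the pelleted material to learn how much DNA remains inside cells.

Question 1. When can bead-beating everything reduce yield?

It can do so when particles such as sediment enter the tube and lose more DNA than their attached cells contribute.

Question 2. Does that apply to these cores?

It does not. Ice made from ultrapure water leaves no grit on melting, so the students should extract the whole pellet as planned.

Question 3. What would change with silty glacier ice?

Solids would then be present. Because evidence on their effect is mixed, the students should compare whole-cell spike recovery with and without them before choosing.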